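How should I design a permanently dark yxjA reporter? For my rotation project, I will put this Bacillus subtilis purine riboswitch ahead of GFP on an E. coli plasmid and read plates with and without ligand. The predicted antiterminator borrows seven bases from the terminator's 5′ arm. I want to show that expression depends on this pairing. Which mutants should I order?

Best answer: The standard design swaps all seven pairs across the terminator stem, but in this reporter that leaves yxjA stuck on, even though the stem remains complementary. You could end up discarding a correct model.

Order one, two and three cumulative swaps from each end of the shared segment, and read them beside wild type in both conditions. If one stays bright, delete the aptamer, including the antiterminator's upstream strand, from it and from wild type. A mutant that outshines the dim wild-type deletion has a leaky terminator. Keep the smallest mutant that stays dark in both conditions.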